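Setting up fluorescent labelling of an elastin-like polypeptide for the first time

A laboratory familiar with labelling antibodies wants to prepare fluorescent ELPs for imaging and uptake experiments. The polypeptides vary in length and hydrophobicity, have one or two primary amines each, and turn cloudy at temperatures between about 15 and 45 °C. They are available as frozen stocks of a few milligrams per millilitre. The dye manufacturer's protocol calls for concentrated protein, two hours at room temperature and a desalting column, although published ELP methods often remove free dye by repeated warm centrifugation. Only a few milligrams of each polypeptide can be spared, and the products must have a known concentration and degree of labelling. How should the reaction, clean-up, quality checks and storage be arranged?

Label cold and overnight with an NHS ester, then remove free dye on a cold desalting column. Warm centrifugation loses material at this scale and can carry dye into the pellet, so it is best kept for plentiful ELPs that pellet and redissolve easily.

Short, hydrophobic ELPs can stay aggregated in the cold after warming or frozen storage, so bath sonicate those on ice for about 30 minutes after thawing. This varies between labs, so check an aliquot by dynamic light scattering at 5 °C.

Exchange 1 to 2 mg into 0.1 M bicarbonate, pH 8.3, removing any Tris. About 2 mg/mL is adequate. Add a five- to tenfold molar excess of a sulfonated dye, freshly dissolved in dry DMSO, keeping solvent below 5%. Incubate in the dark at 4 °C and check that the mixture stays clear. If labelling is poor, repeat with fresh dye or react in dry DMSO with a little triethylamine.

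Quench with Tris and desalt into cold PBS, choosing a cutoff well below the ELP's mass. Scan an unstained SDS gel for fluorescence, and desalt again or dialyse if free dye remains, since it confounds uptake measurements.

Read absorbance cold. Calculate protein concentration from dye-corrected A280, and divide dye molarity by protein molarity, aiming for 0.3 to 1. Without Trp or Tyr, use amino acid analysis. Dye often dominates A280, so confirm one batch this way regardless.

Recheck the cloud point in medium at the working concentration, because labelling can shift it across 37 °C. Store single-use aliquots in the dark at −80 °C and thaw on ice.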